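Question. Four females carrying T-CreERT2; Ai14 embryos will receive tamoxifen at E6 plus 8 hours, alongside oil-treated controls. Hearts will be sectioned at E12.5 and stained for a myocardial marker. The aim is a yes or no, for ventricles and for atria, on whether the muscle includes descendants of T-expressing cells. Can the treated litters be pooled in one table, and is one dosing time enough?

Model answer. One long-lasting trigger will reach two groups of cells in succession. If the groups differ in responsiveness, the amount of label reflects that difference as well as their timing. This misleads whenever amounts are compared or the label is taken to identify one group.

Such a bias is expected here. Tamoxifen acts for at least a day, and this dose marks the later, atrial cohort about three times as completely as the ventricular one, probably because T is stronger by then.

The question, however, asks only whether descendants are present. Provided the controls are blank, a red myocyte demonstrates a T-expressing ancestor whether a third of its neighbours are red or nearly all of them. Even the lower coverage is easy to see.

One dosing time is therefore enough. Score each chamber as positive or negative, and pool the hearts in one table that lists their litters.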